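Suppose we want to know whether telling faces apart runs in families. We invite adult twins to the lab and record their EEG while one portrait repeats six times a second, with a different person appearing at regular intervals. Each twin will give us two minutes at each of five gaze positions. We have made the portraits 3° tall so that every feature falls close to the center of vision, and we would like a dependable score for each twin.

The brain's response to a change of identity weakens sharply when faces are small. With your portraits and recording time, expect only about one adult in seven to reach significance at all five positions. Nor can you count on gaze ceasing to matter, so twins could differ through fixation or mere noise. Enlarge the portraits to at least 6.7°, about where individual detection levels off, and keep your five positions. If you can afford only one, put the cross just below the nasion, the dip between the eyes. That placement is tentative, so retest low scorers elsewhere.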